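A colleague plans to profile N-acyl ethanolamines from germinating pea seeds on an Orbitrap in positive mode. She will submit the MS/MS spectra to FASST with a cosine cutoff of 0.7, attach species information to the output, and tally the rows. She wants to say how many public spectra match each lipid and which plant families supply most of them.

Tallying the returned rows is the usual practice, but here it will give a far larger total than the raw spectra support. Her compounds are acyl amides, and in this kind of search most hits miss the 0.7 cutoff once they are scored against raw spectra. Nobody knows why, and those hits aren't necessarily misidentified. They simply don't meet her criterion on raw data.

I would add one stage ahead of the species lookup. She should pass the universal spectrum identifiers for every query and hit to the GNPS spectrum resolver, keeping her search settings. She should then retain pairs whose raw cosine exceeds 0.7 with three or more matched ions. Pairs that cannot be fetched belong in their own tally.

She can't just scale everything down, since survival may differ among lipids and plant families. Her report should show the original and filtered numbers for each, say whether the leading families change, and call the matches putative. I recommend going ahead with that stage included.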